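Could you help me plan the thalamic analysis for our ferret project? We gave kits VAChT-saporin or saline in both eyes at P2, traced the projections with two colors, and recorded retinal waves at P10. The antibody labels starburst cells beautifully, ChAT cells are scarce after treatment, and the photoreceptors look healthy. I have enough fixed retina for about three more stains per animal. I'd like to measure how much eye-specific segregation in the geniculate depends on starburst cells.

A quick comparison of geniculate overlap would credit starburst cells with the effects of everything the injection damaged. Despite selective staining, this kind of conjugate can remove most horizontal cells in neonatal ferrets, even beneath normal-looking photoreceptors. Binding in fixed tissue does not predict which living cells die. How widely this happens is uncertain, so check your own kits first.

Cut vertical sections of the P10 retinas at matched eccentricity. Spend your stains on ChAT, calretinin and Brn3a, adding DAPI for thickness. Calretinin matters most, because it reveals both horizontal cell types along the outer border of the inner nuclear layer. Tally those apart from other labeled cells.

For each class, obtain cells per millimeter per kit and compute loss as 1 − (treated / saline). Set each loss beside the starburst figure. If horizontal cells are down, reserve sections for calbindin, since fading expression can resemble death.

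Then measure overlap blind to group. If another class is substantially depleted, your result describes segregation after disrupted retinal circuitry. That is worth reporting, but the starburst share will remain unresolved without a more selective manipulation.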